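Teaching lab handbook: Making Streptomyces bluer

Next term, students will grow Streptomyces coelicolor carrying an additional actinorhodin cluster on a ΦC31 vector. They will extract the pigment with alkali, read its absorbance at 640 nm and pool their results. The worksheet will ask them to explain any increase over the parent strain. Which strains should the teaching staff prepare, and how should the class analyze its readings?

The customary exercise compares the engineered strain with its parent and credits deeper color to dosage, overlooking that the added cluster also occupies a new chromosomal context. Moving a cluster can itself raise titer in some Streptomyces. Published outcomes vary by laboratory, so have the class test our strain.

1. Delete everything the construct carries from the native locus, and confirm that actinorhodin production stops. This provides the background for the essential control.
2. Integrate the parent's own cluster into that mutant (R) and the parent (D), so that the two differ only by the native copy.
3. Put empty vector into the parent (E) to account for backbone effects.
4. Verify clones by qPCR and junction PCR, because secondary integrations can add unintended copies.
5. Distribute several independent clones of each type, plus the parent, among the benches. Plot every reading, since the bluest flask is unrepresentative.
6. Calculate R − E for the relocated construct's effect and D − R for the native copy's effect.
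7. Where D exceeds E, have students conclude that dosage explains the gain if R matches E, that one relocated copy suffices if R matches D, and that both appear to contribute if R is intermediate.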